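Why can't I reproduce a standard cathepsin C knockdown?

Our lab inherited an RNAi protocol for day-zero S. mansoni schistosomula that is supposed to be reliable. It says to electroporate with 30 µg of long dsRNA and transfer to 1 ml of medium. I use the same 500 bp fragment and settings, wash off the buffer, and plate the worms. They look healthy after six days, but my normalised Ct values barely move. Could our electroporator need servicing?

Your machine is probably fine. Look at the transfer step: emptying that cuvette into 1 ml leaves about 30 µg/ml dsRNA around the worms, which is a full soaking dose. When you wash off the buffer, you discard it.

That lingering dsRNA does most of the silencing in day-zero worms, apparently because they start taking it into the gut almost at once. With soaking, both gut and tegument messages generally drop by over three quarters. With just a pulse and a wash, tegument messages drop by about half, and gut messages like cathepsin C by 15% at best.

You can leave out the electroporation altogether. Incubate around 400 worms in 1 ml of Basch 169 containing 5% serum and 30 µg/ml dsRNA, and harvest on day six. Use primers outside the fragment so that residual template is not counted.

Not every lab sees this pattern, so verify it. Divide a batch into soaked, pulsed-and-soaked and pulsed-and-washed groups, each with an irrelevant-dsRNA partner. If only the washed group fails, you have your explanation.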